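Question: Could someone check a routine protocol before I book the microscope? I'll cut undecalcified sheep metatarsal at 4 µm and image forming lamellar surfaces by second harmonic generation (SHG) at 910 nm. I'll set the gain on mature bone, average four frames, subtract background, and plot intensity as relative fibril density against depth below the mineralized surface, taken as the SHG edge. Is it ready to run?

Best answer: Not quite, since you convert brightness into quantity along a path where the material itself changes. That conversion holds only while each unit of material yields the same signal, and changes in molecular order or the surrounding medium can break it.

Your path runs from osteoid into mineralized tissue. Ordered collagen molecules can produce SHG without being packed into fibrils, and mineral may suppress the output from bone. Your plot would probably put peak fibril density in a fibril-poor layer, with zero depth about 8 µm too far out.

Expect deep osteoid to be brighter than mature bone despite far fewer fibrils. The evidence is slim and gives no figure for the difference, so set your gain on the osteoid to avoid clipping it. Afterwards, get a backscattered electron or calcium map of that exact section, align it by osteocyte lacunae, and measure depth from the mineral edge. Use the calcium profile to treat the mineralization gradient, roughly 10 µm wide, as a separate zone. Label your axis as SHG intensity, and use transmission electron microscopy for any claim about fibril density.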